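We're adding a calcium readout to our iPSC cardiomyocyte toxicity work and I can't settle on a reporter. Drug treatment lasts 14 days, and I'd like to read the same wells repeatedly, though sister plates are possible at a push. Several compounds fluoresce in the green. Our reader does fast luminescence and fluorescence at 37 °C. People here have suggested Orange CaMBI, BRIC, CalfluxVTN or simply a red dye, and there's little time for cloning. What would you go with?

I'd use Orange CaMBI, ideally as ready-made virus. It works in iPSC cardiomyocytes, allows repeated reads and needs no excitation, sidestepping your compounds' fluorescence.

1. Transduce about five days before dosing, using the lowest dose that resolves beats without altering them.
2. Start with about 10 µM furimazine and 20 to 50 ms reads for 30 seconds, then wash.
3. Pilot repeated reads against endpoint-only wells, since furimazine can be toxic. Overexpressed CaMBI can also form fluorescent puncta and stop responding, mimicking toxicity. Cardiomyocytes may escape this, but inspect vehicle wells at high magnification through day 14.
4. Compare beat rate and kinetics, because brightness also reflects cell loss and luciferase inhibition.

If virus is unavailable or signal inadequate, use a red dye such as Calbryte 590 on sister plates. CalfluxVTN is better for ratiometric baseline comparisons, though coloured compounds can distort its ratio. I'd choose BRIC, which aggregates less and uses diphenylterazine, if it's already working locally or puncta persist with less virus.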